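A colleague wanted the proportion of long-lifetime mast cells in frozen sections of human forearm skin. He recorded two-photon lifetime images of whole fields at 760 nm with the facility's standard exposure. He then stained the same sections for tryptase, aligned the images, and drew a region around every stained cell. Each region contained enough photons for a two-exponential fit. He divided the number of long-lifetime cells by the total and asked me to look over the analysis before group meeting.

His calculation is sound. The thing I look for in such counts is whether brightness decided which cells got in. That happens in living human dermis at this wavelength, where cells are found by their own fluorescence. Short-lifetime cells there outshine long-lifetime cells by a factor of roughly 2.5 to 2.7, opposite to the order in unsensitized cultures. Unless exposure and threshold are chosen for the faint group, its share tends to come out too low.

Here, however, the list of cells came from the tryptase stain. A cell with weak autofluorescence was outlined just as a strong one was, and none was dropped at the fitting stage. Frozen sections do have a mild brightness difference between the groups, but it had no way to remove cells from his count. Longer scans or a lower autofluorescence threshold would add no cells to the list.

I told him to keep the standard exposure and present the fraction as calculated, describing it as the long-lifetime share of stained mast cells in these sections.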